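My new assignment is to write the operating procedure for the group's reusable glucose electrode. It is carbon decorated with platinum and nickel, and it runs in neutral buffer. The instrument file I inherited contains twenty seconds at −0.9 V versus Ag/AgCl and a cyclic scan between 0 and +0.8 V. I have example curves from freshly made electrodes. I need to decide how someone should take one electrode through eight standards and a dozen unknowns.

I'll end every measurement with a minute at −0.2 V, before the solution is changed. The order will be strong pulse, immediate scan, gentle hold and fresh solution, all unstirred, with five buffer cycles before the standards.

Curves from fresh electrodes can't show me what reuse does. If I simply loop the inherited file, I should expect sensitivity to fade and the unknowns, coming last, to read low. The −0.9 V step creates the alkalinity I need, but it doesn't keep the surface working.

My instinct with platinum would be to clean at positive potential. Here, though, the glucose is oxidized by NiOOH, and keeping nickel oxidized plausibly keeps gluconate attached. Even 0 to +0.2 V is counterproductive.

Since the mechanism is unproven and the setting is only a starting value, I'll check before signing off. Separate electrodes will get repeated top standards, either without a hold or with holds near −0.2 V. I'll choose by drift in both raw peaks, because their ratio could stay level while sites disappear. Blanks and spike recovery come last.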